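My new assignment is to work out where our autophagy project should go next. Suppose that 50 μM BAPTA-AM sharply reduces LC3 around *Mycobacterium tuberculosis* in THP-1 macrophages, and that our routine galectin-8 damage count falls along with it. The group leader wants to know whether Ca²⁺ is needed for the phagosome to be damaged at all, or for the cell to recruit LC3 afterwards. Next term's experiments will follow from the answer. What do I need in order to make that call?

Everything rests on identifying damaged phagosomes in the chelated cells. The tempting story is that less Ca²⁺ means less damage and therefore less LC3. But in this system, that dose of BAPTA-AM prevents galectin-8 recruitment while damage continues, and galectin-3 still finds the phagosomes. Trusting our routine count could send us after a protective effect that isn't there.

Here is my procedure.

1. I'll infect at MOI 2, including Mtb ΔRD1 as a control that causes little damage.
2. After 2 hours of uptake, I'll add 50 μM BAPTA-AM, 50 μM EGTA-AM or no chelator. EGTA-AM binds Ca²⁺ more slowly and still permits galectin-8 recruitment.
3. At 2.5 hours post-infection, I'll fix and stain the same cells for galectin-3, galectin-8 and LC3.
4. In every arm, I'll define the damaged set by galectin-3 alone. This is the crucial step, since accepting either galectin would give the arms with working galectin-8 recruitment a broader definition of damage.
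5. I'll divide the number of compartments carrying both LC3 and galectin-3 by the total carrying galectin-3. That gives the LC3 response among demonstrably damaged compartments.
6. I'll calculate the equivalent fraction for galectin-8 and list it separately. Its collapse shows that galectin-8 is missing damage.
7. If galectin-3 also drops or is too rare to count, I'll test leakage itself, beginning with preloaded dextran release.

Some LC3-positive phagosomes lack galectin-3, so my ratio describes a subset. Galectin-3 might require larger lesions, but that is conjecture, and I won't call this subset severely damaged. Nor will I translate its increase under BAPTA-AM into greater leakage.

With galectin-3 persisting and LC3 falling on those compartments, I'll recommend spending next term on how Ca²⁺ supports the response to damage.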